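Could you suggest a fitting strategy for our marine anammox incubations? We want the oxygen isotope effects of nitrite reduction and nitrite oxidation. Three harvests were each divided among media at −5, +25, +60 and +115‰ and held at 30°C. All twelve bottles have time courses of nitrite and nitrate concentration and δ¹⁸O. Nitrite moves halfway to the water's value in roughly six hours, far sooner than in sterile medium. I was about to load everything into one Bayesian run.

Make that twelve runs first, one per bottle. With oxygen exchanging this quickly, fitted effects can shift with the label, which true effects never do. A single run would conceal the shift.

Let exchange alter nitrite at k(δwater + 12‰ − δnitrite), with k equal to the sterile rate plus a fitted cellular contribution. Give new nitrate the value ⅔δnitrite + ⅓δwater − E, where E is two thirds of the oxidation effect plus one third of the water incorporation effect. Allow both signs in the isotope effect priors, and check that the posteriors move away from them.

The deciding step is to graph all estimates against the four water values. Do not exempt E because its interval is narrow. Combine bottles only when nothing trends.

Otherwise, step through common fixed values of k, checking each effect, since one may flatten while another keeps drifting. Report what remains as model uncertainty. Lean on the heaviest media for exchange and, provisionally, on the −5‰ medium for isotope effects. Imperfectly modelled exchange is the likely cause of such drift, but this is unconfirmed.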